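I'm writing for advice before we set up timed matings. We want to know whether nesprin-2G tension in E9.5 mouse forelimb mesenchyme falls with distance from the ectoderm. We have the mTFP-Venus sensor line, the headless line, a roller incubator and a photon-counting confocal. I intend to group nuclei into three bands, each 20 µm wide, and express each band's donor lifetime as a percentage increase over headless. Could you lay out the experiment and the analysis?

Your signal comes from a spring that separates mTFP from Venus under load, reducing transfer and letting the donor stay excited longer. A headless construct should escape the pull, and such controls usually read shorter. In mouse limb bud, however, the nesprin-2G sensor reads shorter than headless, and inhibiting contractility lowers it still more. Your percentage increases would be negative even with the sensor working.

First, time the matings so that sensor, headless and donor-only embryos can be imaged together with the same settings. The donor-only embryos give you the lifetime without FRET.

Second, put sensor and headless embryos in the roller for 1 h with either 5 µM Y-27632 or vehicle. Protect these four groups if embryos are scarce, as they supply your evidence that the signal depends on force.

Third, separate out the very fast start of the decay, which is probably autofluorescence. Using Poisson likelihood, fit the entire field to a bi-exponential convolved with a Gaussian instrument response, dropping to a mono-exponential where adequate. Carry the response and any fast lifetime into the per-nucleus fits as constants.

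Fourth, confirm that the headless protein sits at the envelope as the sensor does, and that its lifetime is flat across your bands. A flat control strengthens the case for a gradient in the sensor, but says nothing about where zero force lies.

Fifth, compare the means of the four groups. Similar scatter in the two lines is no sign of failure. A shared shift, or no shift in either, would leave you unable to infer tension yet.

You should find that the sensor starts below headless and shortens with drug while headless stays level. Then report the middle and inner bands as lifetime differences from the outer band in the same vehicle-treated sensor embryos, and read a shortening with depth as falling relative tension.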